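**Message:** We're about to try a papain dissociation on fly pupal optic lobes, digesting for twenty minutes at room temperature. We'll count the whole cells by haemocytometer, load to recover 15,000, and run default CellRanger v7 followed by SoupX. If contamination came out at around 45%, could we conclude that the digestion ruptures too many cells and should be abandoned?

**Reply:** You would be judging a bench procedure by a number that also depends on where software draws the line between specimens and blanks. Draw that line too generously, and blanks get scored as heavily contaminated specimens, so even a clean preparation can look bad.

In your pipeline, CellRanger draws the line and SoupX does the scoring. Version 7 can accept thousands more barcodes than you loaded for, and those low-UMI extras can push the estimate up severalfold, probably because many are droplets holding only ambient RNA. Whole cells commonly give 10% or less. A figure of 45% alone couldn't separate rupture from overcalling, and you might abandon a good protocol.

Before blaming papain, see whether the calls greatly outnumber 15,000 and form a second, low peak on a log-UMI histogram. If so, rerun with `--force-cells=18000`. You want that peak reduced but still visible, so go higher if it's gone. Cut at the dip in that particular library, keeping any low-count cluster with its own markers, then recluster and estimate again. Repeat at a few neighbouring caps, and investigate the digestion if the estimate stays high.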